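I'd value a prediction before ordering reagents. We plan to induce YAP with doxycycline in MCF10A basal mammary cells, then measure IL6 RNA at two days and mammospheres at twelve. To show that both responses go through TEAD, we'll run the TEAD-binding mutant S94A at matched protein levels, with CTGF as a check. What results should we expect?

Your argument hangs on one disruption, with no test of what it should leave intact. Since different functions lean on common parts, a disruption can remove several, and the one under study inherits all their importance. Modellers encounter this when they shuffle a trained neural network's connections. Performance collapses, probably because activity becomes unstable, and learned wiring seems more necessary than it is.

In your case, the unmeasured loss is association with serum response factor (SRF). Expect wild type to induce both responses and S94A to fail, apparently confirming your hypothesis. CTGF won't expose the mistake, because it responds to both TEAD and SRF.

S94A can't distinguish those partners. In basal mammary cells, depleting SRF reduces IL6 and spheres, while depleting TEAD increases them, a reversal you couldn't guess from the mutant. Order shRNAs covering your expressed TEADs, such as TEAD1, TEAD3 and TEAD4, and centre the work on wild-type YAP. Run it beside empty vector under control and TEAD knockdown, with doxycycline throughout, and use CYR61 and ANKRD1 to verify depletion. For each readout, divide YAP minus vector under knockdown by the same difference under control shRNA. I'd expect ratios of one or more, arguing against a TEAD requirement.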